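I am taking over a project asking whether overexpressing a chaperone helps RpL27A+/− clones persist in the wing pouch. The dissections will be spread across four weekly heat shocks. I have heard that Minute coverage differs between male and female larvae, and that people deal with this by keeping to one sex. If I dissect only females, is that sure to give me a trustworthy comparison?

It is the right thing to try first, though it falls short of a guarantee. Minute cells do occupy less of the pouch in males, including with RpL27A, and a mixed sample with surplus females can look rescued. Using females throughout removes that imbalance. However, coverage also moves between batches within a sex, so chaperone females from one week could still mislead me beside controls from another.

In week one I'll collect about 15 larvae of each sex per genotype, with brothers and sisters from the same vial. I'll calculate loser area over pouch area, compare the sexes, and see whether the chaperone effect appears in each. That will also tell me how far a female-only answer extends.

Area won't tell me whether fewer cells are dying. For that I'll stain for cleaved Dcp-1 and score the apoptotic fraction of losers within 8 µm of the border.

I'll then continue with females, run female controls every week, and accept a coverage benefit only if it recurs against them.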